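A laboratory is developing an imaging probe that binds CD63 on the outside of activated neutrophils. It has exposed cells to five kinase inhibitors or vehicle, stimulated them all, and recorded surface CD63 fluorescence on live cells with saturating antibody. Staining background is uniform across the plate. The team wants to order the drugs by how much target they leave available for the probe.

Begin with what produces the fluorescence. For treatment t, write F(t) = b + k[R(t) + G(t) + V(t)]. Here b is background, k is signal per molecule, R is resting surface CD63, and G and V are the net amounts added by primary granules and other vesicles.

Someone studying granule release wants G alone. A drug that abolishes G but spares V looks like a partial blocker, while one that lowers R looks inhibitory even with G intact. That question requires each treatment's unstimulated value to remove R, and released cargo, such as myeloperoxidase, to distinguish G from V.

This team, however, wants the amount of available target. The probe can bind surface CD63 whenever and however it arrived, so the desired quantity is the entire sum. Subtracting R would discard real binding sites.

Removing b and dividing by vehicle cancels k, which gives the ordinary comparison:

Fraction of target remaining = [F(t) − b] / [F(vehicle) − b].

Compute this within each experiment, average across repeats, and order the drugs by the result.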